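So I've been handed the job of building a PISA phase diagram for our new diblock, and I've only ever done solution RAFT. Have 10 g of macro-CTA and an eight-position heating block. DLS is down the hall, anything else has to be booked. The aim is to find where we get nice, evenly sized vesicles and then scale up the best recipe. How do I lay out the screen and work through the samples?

Keep the macro-CTA batch fixed and vary core DP and solids. Assuming an aqueous formulation, start with core DPs of 100, 200, 300 and 400 at both 10 and 20% w/w. Reactions of 2 to 3 g usually need only tens of milligrams to about 150 mg of macro-CTA each, so you can reserve 7 g for scale-up.

Typical conditions are 70 °C with ACVA, a CTA to initiator ratio of 3 to 5, and 20 to 30 minutes of nitrogen purging. Use stock solutions and identical vials and stirring. Unlike in solution RAFT, cloudiness and a sudden acceleration are expected.

Check conversion by NMR in a solvent for both blocks, aiming above 98%, then invert each cooled vial. Translucent liquids suggest spheres, gels suggest worms, and milky liquids suggest vesicles. Run DLS at about 0.1%, shortlisting milky samples with a PDI below about 0.2. Don't pick the winner by PDI, which underweights small particles and can fall below 0.1 for broad or mixed samples.

Book TEM and GPC now for the shortlist and its neighbours, since DLS cannot establish morphology or blocking efficiency. Use the second run for DP steps of 25 to 50 around the best region. If you get only spheres, raise DP and solids, then try a shorter stabiliser. If it precipitates, lower the DP.

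For finalists showing only vesicles by TEM, book SAXS at about 1% w/w. Fit a vesicle model and rank by radius standard deviation over mean (roughly 15% is relatively narrow, 30% broad). Without SAXS, measure several hundred vesicles, preferably by cryo-TEM.

Choose a recipe with a narrow spread well inside the vesicle region, repeat it three times, then scale up fivefold first, watching the internal temperature.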